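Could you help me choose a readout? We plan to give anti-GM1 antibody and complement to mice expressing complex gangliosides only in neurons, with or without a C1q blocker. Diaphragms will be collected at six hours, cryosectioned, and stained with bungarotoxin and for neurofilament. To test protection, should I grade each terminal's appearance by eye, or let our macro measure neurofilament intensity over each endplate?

Your macro would infer that a structure is whole from the presence of one ingredient, hours after damage begins. A durable marker can survive separation from the thing it represents, and then vouches for something that is no longer there. Natural killer cells, for example, pick up the surface protein CD3 from T cells they touch, so CD3 staining turns up where there is no T cell.

Your marker needn't even move. Six hours after this injury, terminal neurofilament can lie in pieces that still stain. Unprotected mice would look well preserved, and a useful blocker could appear worthless.

So grade by eye. Fix your criteria on pilot injured and uninjured tissue, then choose at least 100 endplates per mouse using bungarotoxin alone. Blind to treatment, call each terminal normal, fragmented or absent. Make the percentage with normal, continuous branches in each mouse your primary outcome, counting fragmented terminals as injured however bright they are.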